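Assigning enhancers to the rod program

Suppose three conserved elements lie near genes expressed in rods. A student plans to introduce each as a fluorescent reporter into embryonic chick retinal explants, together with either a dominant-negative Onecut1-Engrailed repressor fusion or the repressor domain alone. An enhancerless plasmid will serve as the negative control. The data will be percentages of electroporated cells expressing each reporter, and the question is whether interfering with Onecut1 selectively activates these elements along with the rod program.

A claim of selectivity requires unrelated enhancers, tested beside the candidates under both effectors. The fusion does raise the rod-associated Rhodopsin promoter and an Nr2e3 enhancer strongly, roughly tenfold or more. However, it also produces a rise of about 2- to 4-fold in several other enhancers, including the Chx10 enhancer of bipolar cells. An element can thus beat the repressor-only control convincingly while doing no more than a bipolar enhancer does. The enhancerless plasmid remains essentially silent throughout and reveals none of this.

Begin by choosing two or three reference enhancers, each from a different cell type unrelated to rods. One is too few, because it may be among the reporters that stay flat. Place them in the candidates' backbone, and make sure they yield countable cells at harvest, since dividing by a near-zero baseline gives erratic values.

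Electroporate every reporter with a constitutive marker and either the fusion or the repressor alone. After three days of culture, dissociate the explants and use flow cytometry to find the percentage of marker-positive cells expressing the reporter. Then calculate:

Fold change = mean percentage with fusion / mean percentage with repressor alone.

The references determine the analysis. When all are flat, compare each candidate with its repressor-only control in the usual way. When they conflict, knock down Onecut1 by an independent method to learn whether an important candidate responds to loss of the factor. When they rise together, a reasonable first attempt is to divide the candidate's fold change by the reference fold change. A confidence interval entirely above 1 establishes a larger rise, and this indicates specificity provided the references represent a background the candidate shares.

Report the original fold changes as well. Whether the modest rise reflects nonspecific activation or something real, such as a general boost to differentiation, is unresolved, and routinely dividing it away could remove true responses. For these three elements, withhold the rod-specific label from any whose rise the references equal.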